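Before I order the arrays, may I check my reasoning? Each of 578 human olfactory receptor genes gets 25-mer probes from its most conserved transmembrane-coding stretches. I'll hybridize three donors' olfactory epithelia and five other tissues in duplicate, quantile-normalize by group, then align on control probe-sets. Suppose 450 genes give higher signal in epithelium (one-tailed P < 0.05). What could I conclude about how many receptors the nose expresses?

If I imagine this survey giving the wrong count with clean controls and agreeing duplicates, which step would I blame? I would look at probe choice. Olfactory receptors form a large family of related genes, and their most conserved transmembrane stretches are where a 25-mer is least able to tell them apart. Close paralogues can be identical over that length, and a mismatch or two may still allow substantial binding. The probe for a silent gene could therefore light up with its relatives' transcripts.

Would the controls reveal that? The relatives are also enriched in the nose, so the borrowed signal would be higher in epithelium, reproducible and statistically significant. The comparison tissues would stay dim, and the control probe-sets would behave normally. For the count to survive, nearly all the probe-sets would have to discriminate between paralogues, yet this design selects for shared sequence. I would expect substantial cross-hybridization, although I can't calculate the inflation without the sequences.

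I also wonder about normalizing by group, since any offset left after alignment could shift many weak probes together. That deserves a check against negative probes. Chance alone is a smaller worry, giving at most about 29 expected false calls among 578 valid tests, far short of 450.

So I could conclude that olfactory receptor transcripts, as a family, are enriched in the epithelium, but not that 450 receptors are expressed. That figure would probably overcount the genes actually detected, and it would not even be a strict upper bound, because rare transcripts may be missed. Before ordering, I would redesign the probes against divergent regions, especially 3′ untranslated sequence, screen them against the whole transcriptome and receptor pseudogenes, and report inseparable paralogues as groups. I would then check a subset by gene-specific RT-PCR with product sequencing, or use RNA sequencing with uniquely mapped reads instead.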